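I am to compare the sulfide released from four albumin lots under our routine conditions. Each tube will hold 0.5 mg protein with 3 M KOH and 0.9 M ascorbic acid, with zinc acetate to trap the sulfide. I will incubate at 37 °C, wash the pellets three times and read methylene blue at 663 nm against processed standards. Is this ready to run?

One additive vastly outnumbers the protein and never varies. At such an excess, even feeble side chemistry can govern a result. In neurons bathed in gluconate instead of chloride, for example, plentiful HEPES buffer leaves glutamate vesicles incompletely acidified, probably by absorbing a limited proton supply.

For that to matter here, the yield would have to depend on the additive. In NaOH at 80 °C it does: ascorbate sharply lowers it, for unknown reasons, and my lots would look poor in sulfur. Release needs no reductant, so a hot assay should use only trisodium phosphate, SDS and about 40 mM zinc.

But my tubes stay at 37 °C, where exchanging ascorbate for formic acid leaves the yield unchanged. I will run the plan as written, with the usual blanks, and report the sulfide released at that temperature.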